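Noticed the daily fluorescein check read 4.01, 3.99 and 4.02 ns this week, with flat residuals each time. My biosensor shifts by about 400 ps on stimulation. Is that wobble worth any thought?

No, that wobble is nothing to worry about. Your readings average 4.01 ns and span only 30 ps, which is under 1% of the lifetime and ordinary day-to-day repeatability for a FLIM system. They also sit right on the accepted value of about 4.0 ns for dilute fluorescein in alkaline solution, and the flat residuals give no hint of a timing or fitting problem.

Your 400 ps response is more than ten times that whole spread. If you measure the same cells before and after stimulation, any small daily offset largely cancels anyway. Differences between cells and the number of photons you collect will almost certainly contribute more to your error bars, so I wouldn't correct the data or adjust the instrument.

Keep running the check with the same solution conditions, count rate and fit settings, and log the value alongside the room temperature. After a few weeks you'll have enough readings to set your own limits at about three standard deviations from the mean. Until then, I'd only look closer at a repeatable jump of around 100 ps, a steady creep in one direction, or structure appearing in the residuals. If that ever happens, try fresh fluorescein and record a new instrument response first. For now, the system is behaving well and you can carry on with your experiments.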